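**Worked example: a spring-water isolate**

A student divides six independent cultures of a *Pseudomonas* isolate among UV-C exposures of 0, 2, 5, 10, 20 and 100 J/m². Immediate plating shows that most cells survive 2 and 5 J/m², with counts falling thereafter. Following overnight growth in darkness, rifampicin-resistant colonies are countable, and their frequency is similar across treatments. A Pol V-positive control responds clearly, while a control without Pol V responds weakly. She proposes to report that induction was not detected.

A hasty verdict of "inconclusive" would send this student back to repeat a sound experiment. Negatives deserve that label when they come only from a high dose, such as 100 J/m². A sensitive isolate may then lose most of its potential mutants, and overnight regrowth conceals the killing. Here, however, the exposures include low doses that left most cells alive. Excessive killing cannot explain the flat response at those doses. The decline in survival further up the series also confirms that UV reached the cells.

She should therefore complete the usual analysis. For each culture, she divides resistant cells per millilitre by viable cells per millilitre. At each dose, she divides the median of these frequencies by the unirradiated median, then applies a rank-based test with correction for multiple comparisons.

If no dose shows an increase, her proposed wording is right: "UV-induced mutagenesis was not detected between 2 and 100 J/m²." The ratios and survival values should accompany it. This describes the isolate's behaviour under these conditions. Establishing which polymerases it carries is a separate, genetic question.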